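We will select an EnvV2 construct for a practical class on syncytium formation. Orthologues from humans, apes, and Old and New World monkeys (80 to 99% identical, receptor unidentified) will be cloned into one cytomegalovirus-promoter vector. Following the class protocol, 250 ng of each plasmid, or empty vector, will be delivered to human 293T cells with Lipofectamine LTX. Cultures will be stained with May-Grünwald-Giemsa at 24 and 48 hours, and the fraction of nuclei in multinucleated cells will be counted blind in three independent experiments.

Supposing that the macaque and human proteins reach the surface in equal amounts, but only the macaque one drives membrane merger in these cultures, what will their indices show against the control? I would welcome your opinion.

Let's follow the signal from plasmid to counted nucleus. Equal surface protein takes care of losses in delivery, synthesis and trafficking. Next, the envelope must engage a receptor on a neighbouring cell. Human 293T cells could suit one orthologue better than another, but we have stipulated that macaque EnvV2 fuses these cells and human EnvV2 does not. Receptor fit might explain that difference, but it cannot change the predicted counts.

After merger, nuclei collect in shared cytoplasm, including those of untransfected neighbours, which amplifies the signal. Large syncytia can then die or wash off during staining, taking their nuclei with them. That could lower the 48-hour index, but erasing the contrast would require losing nearly all of them at both times, which is unlikely.

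Finally, we count. Dividing, binucleate or clumped cells can be scored as multinucleated, but this small background is shared with the empty vector. Human protein that only binds, without merging membranes, adds no true syncytia.

We should therefore see a macaque index clearly above the control, probably higher at 48 hours unless syncytia detach, and a human index at about the control's low, nonzero level. The macaque construct suits the class, with the conclusion stated as fusion in 293T cells.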